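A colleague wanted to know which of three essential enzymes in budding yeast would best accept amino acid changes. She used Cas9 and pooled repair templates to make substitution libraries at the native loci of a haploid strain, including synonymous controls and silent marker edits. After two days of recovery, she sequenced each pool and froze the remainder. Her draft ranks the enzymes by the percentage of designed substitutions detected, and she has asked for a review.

The ranking needs further growth behind it. A cell with a ruined gene still holds enzyme made before editing, and it may linger or even divide. Such cells disappear at different rates for different genes, probably depending on spare enzyme capacity. Each percentage may therefore be inflated by a different amount. She should passage the pools and compare them once all three have stopped losing variants.

1. Use the existing reads to estimate editing coverage as the share of designed synonymous edits found.
2. Thaw ample cells, expand them overnight, and take a generation-zero sample.
3. Split each pool into three cultures, keeping OD600 at 0.5 or less. Carry about 1,000 edited cells per variant at each transfer, allowing for unedited cells.
4. Sample at 5, 10 and 15 generations, counted by adding log2(final OD/starting OD) over passages.
5. At similar depth per variant, plot the share of edits below about ten reads against generations. Choose one endpoint at which all curves are nearly flat, continuing beyond 15 if necessary. This choice matters most.
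6. Divide the substitutions present there by the number designed, counting only reads that also carry the silent markers. Report the decrease from her draft values.

Passaging can also remove slow but viable variants. For those with at least five starting reads, she should regress log frequency on generations with inverse Poisson variance weights, then subtract the modal slope. Survivors with strongly negative values are impaired or still disappearing.

She should also confirm that catalytic substitutions are depleted and that independently made libraries agree. Unexpected survivors need rebuilding individually before she calls them functional.

The 15-generation starting point rests on limited bacterial evidence, so her own yeast curves must decide when to stop.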